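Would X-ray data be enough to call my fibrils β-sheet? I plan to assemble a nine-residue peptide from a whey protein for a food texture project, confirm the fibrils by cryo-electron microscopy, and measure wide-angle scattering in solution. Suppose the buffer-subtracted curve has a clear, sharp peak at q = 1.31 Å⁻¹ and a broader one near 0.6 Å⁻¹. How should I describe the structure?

Hydrogen-bonded β-strands repeat at regular intervals along a fibril, and that repeat commonly produces the sharp reflection you describe. Convert it with d = 2π/q, and 1.31 Å⁻¹ gives 4.8 Å, the usual strand spacing.

Short peptides become tricky when this peak is missing, since some keep their β-sheets while showing a peak near 6 Å instead. Those samples need infrared on the same preparation. Your peak would be clearly present, which remains good evidence of β-structure. Together with the microscopy, it is enough, so report β-sheet fibrils with a 4.8 Å strand spacing.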